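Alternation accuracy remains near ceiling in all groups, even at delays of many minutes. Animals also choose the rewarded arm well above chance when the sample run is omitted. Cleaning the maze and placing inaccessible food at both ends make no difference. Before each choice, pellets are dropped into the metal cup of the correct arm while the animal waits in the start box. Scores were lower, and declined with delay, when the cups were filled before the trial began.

The animals are almost certainly hearing the pellets land in the metal cup and running toward the sound. That explains why they succeed without a sample, why delay and odor controls make no difference, and why forgetting appeared when the cups were filled in advance.

The fix is to bait both arms before the trial begins, with the animal away from the maze. It eats the reward in the forced arm on the sample run, leaving the opposite arm already baited for the choice. Nobody then needs to touch a cup between runs. If baiting during the delay is unavoidable, place the pellets gently in cups lined with silicone and make identical movements at both arms in random order.

One or two sessions of interleaved trials without a sample should confirm the cause, with the rewarded side randomized:

- With pellets dropped as usual, accuracy should remain well above chance.
- With one cup silently baited in advance, accuracy should fall to about 50%.
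- With one cup silently baited and a pellet audibly dropped into the other and then removed, animals should follow the sound to the empty arm. Keep these trials few, because they teach the animals to distrust the cue.

If accuracy stays above chance with silent baiting, the next suspect is the experimenter's position or handling. Have someone who doesn't know the correct arm release the animal from a fixed, central position.

Expect scores to dip after the change, since the animals may have relied on listening for some time. Retrain at a delay of about 10 seconds until controls reach roughly 80 to 85% on two or three consecutive days, giving all groups equal training. Then mix in delays such as 30, 60 and 120 seconds. Accuracy should once again decline as the delay grows.

Data collected with audible baiting can't show that memory was intact in any group, so those comparisons need repeating. The sessions with prefilled cups remain usable and are the best guide to choosing delays.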